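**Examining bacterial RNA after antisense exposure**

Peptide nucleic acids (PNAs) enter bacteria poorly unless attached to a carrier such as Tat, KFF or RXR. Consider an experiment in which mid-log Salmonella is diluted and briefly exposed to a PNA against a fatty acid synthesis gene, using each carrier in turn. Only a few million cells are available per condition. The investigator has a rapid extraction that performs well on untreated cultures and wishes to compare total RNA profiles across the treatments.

An extraction must be validated on cells exposed to each intact conjugate, because treatment can alter how the procedure behaves. Following Tat-PNA exposure, hot formamide lysis gives 23S and 16S bands of markedly altered apparent size, even after column purification. Free Tat and conjugates of the other carriers need not show the effect, making them unreliable substitutes.

Mild enzymatic lysis avoids this distortion. Cells are stabilized in RNAprotect Bacteria, pelleted, and incubated for 5 minutes at room temperature in TE (pH 8.0) containing 0.5 mg/mL lysozyme. Each 100 μL of lysate receives 350 μL of RLT buffer and 675 μL of absolute ethanol before miRNeasy purification.

Equal masses from untreated, free peptide, targeting and scrambled samples are then compared on a denaturing gel. Any misalignment calls for dividing a treated culture between lysis methods while holding the columns constant. Displacement that is independent of PNA sequence but dependent on lysis should be attributed to preparation. Its mechanism is unproven, and other species, doses and culture densities require their own verification.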